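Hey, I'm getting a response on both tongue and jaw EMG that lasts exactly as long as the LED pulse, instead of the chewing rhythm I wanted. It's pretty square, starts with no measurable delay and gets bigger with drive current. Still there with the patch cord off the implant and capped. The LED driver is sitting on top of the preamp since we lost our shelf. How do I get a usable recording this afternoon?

That's electrical pickup from the LED driver, since it's instantaneous and persists with no light reaching the mouse. Move the driver a meter or more from the preamp (a stool will do), ideally on a separate outlet.

Route its cables away from the EMG leads, twist each electrode pair, and check the animal ground. Retest with the cord capped at your highest current. If the step remains, suspect a ground loop through the trigger cable, and use one grounding point or an optical isolator. Grounded foil around the leads can help too.

For any residue, use 5 ms pulses and blank them offline, as filtering makes the edges ring. Then reconnect and watch the jaw. If there's no chewing despite clean EMG during eating, check tip power, then expression and placement.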